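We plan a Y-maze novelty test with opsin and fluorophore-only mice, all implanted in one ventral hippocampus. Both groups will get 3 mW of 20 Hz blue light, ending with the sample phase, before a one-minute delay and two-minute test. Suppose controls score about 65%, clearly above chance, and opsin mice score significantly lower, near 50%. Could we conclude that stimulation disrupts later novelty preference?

Many would ask about heating, but your groups receive the same modest light, so that would not explain their difference.

An illuminated control is still a manipulated control, and any comparator that shifts the outcome the way the treatment does can conceal an effect. In this task, light during the delay and test can reduce even opsin-free mice to chance, probably because the flashes compete with the exploration being scored.

That requires light after sampling, and yours is off by then. Sample-phase light leaves control preference intact, as your supposed result would confirm. Make the usual comparison between groups, report the difference with its confidence interval, and conclude that stimulation during sampling reduces subsequent preference, consistent with impaired encoding.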